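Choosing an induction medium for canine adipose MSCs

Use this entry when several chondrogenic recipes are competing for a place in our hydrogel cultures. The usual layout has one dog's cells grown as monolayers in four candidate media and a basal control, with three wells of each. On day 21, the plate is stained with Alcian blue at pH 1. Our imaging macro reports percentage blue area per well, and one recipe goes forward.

Taking the largest blue area could select a medium that merely produces many stained cells. Cartilage requires deposited matrix, and the macro counts both.

1. Image coded wells at 10× and 20× with brightfield and phase contrast, so that you can match colour to cell outlines. Do not extract first, as that removes the pattern.
2. Count a field as positive only when blue extends outside the cells. Even intense colour confined to cell bodies earns nothing. Record aggregates as unresolved unless matrix shows at their rims, since overlapping cells mimic it.
3. Subtract the basal medium's fraction of positive fields from each recipe's fraction. Subtracting total areas would leave in any cellular staining caused by induction.
4. Shortlist recipes with a reproducible gain, keeping all that tie within well-to-well variation.
5. Verify them after 28 days in hydrogel with safranin O and collagen II protein, checking also for collagen I and mineral. The score is unvalidated and its rationale comes from horse cells, so include a rejected recipe if possible.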